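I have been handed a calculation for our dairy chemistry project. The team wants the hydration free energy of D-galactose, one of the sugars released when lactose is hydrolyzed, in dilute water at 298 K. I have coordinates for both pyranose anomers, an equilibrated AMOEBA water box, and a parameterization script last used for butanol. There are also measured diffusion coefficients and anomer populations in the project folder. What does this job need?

The biggest decision is buried in that script. It probably multiplies hydroxyl oxygen quadrupoles by 0.7 or 0.6, which works for small alcohols. Those quadrupoles help represent lone pairs, and shrinking them leaves glucose some 4–6 kcal/mol short of its usual hydration reference. Dilute glucose needs the full values. Galactose also has five hydroxyls, but it is untested, so I must check that the choice carries over.

1. I will generate multipoles in Poltype2 for galactose and a glucose control, using grid-based distributed multipole analysis. Another scheme would mean rechecking the targets below.
2. I will compare the final files with the unscaled values. If 0.7 was applied, dividing every component of the affected quadrupoles by 0.7 restores them. The hydrogens get no added scaling.
3. I will keep glucose at 1.0 and prepare galactose at both 1.0 and 0.7.
4. From the free energies of switching each interaction off, I will calculate ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water). Three replicates will supply the uncertainty, which bootstrapping understates.
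5. I will weight glucose 36% α and 64% β and compare it with −25.5 kcal/mol. Galactose gets its own measured populations.
6. Glucose barely evaporates, so that reference is shaky. My control should also show about 11 hydrogen bonds to water (donor–acceptor distance within 3.5 Å, angle above 145°), donor lifetimes around 8 ps, and finite-size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg.
7. I will choose between the galactose sets using independent data, starting with the dilute diffusion measurements. Hydration-shell structure is too insensitive to decide it.

My handover note must warn against assuming any benefit above about 0.5 mol/kg, since full quadrupoles worsen diffusion in concentrated glucose. If the team moves on to linked sugars, their glycosidic torsions will need separate validation.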